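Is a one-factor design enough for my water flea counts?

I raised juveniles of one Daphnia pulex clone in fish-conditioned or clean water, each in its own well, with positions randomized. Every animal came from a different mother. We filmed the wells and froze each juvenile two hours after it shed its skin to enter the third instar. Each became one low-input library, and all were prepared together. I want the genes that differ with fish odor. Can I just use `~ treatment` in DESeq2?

Yes, that design suits your samples.

The thing I would normally ask about is molt phase. When juvenile Daphnia are collected by age, particularly late in an instar, some can have entered premolt while others trail behind. The resulting expression differences can exceed the response to a predator, and they masquerade as that response if one treatment contains more stragglers. People in that position need to stage each sample with the premolt genes kkv and nvd1 and compare like with like.

Your clock, however, started at each animal's own observed molt. Two hours later, all of them were freshly postmolt. Even if fish odor changed how long they took to reach the third instar, it did not change the interval between shedding and freezing. You have no reason to discard animals for phase or add a phase covariate.

Do your routine library checks, fit `~ treatment` to the raw counts, and report fold changes with adjusted p-values. Describe the result as the response to fish odor early in the third instar.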